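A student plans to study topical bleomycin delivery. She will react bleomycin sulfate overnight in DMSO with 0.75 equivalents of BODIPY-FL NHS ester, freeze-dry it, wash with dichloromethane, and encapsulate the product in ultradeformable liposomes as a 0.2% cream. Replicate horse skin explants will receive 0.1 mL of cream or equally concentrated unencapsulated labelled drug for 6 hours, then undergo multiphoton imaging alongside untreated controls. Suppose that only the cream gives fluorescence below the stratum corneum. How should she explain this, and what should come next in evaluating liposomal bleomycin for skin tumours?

I'll follow the dye, since that is what the microscope sees. With bleomycin in excess overnight, much of the ester should become a stable amide, leaving some drug unlabelled and some dye unreacted or hydrolysed. Could that small, lipophilic leftover be what enters the skin? Dichloromethane should remove most of it while leaving the very polar conjugate behind. Both preparations also come from the same labelled material, so appreciable free dye would probably show up below the barrier in the unencapsulated comparison too. Its absence there, and the dark untreated skin, argue against free dye and autofluorescence. The amide should largely survive six hours.

Next the conjugate meets the stratum corneum. Bleomycin is roughly 1,400 daltons and hydrophilic, so little should cross unaided. The label adds about 270 daltons and some lipophilicity, but leaves a large polar molecule, and is present in both arms. The difference therefore points to the formulation, although fluorescence cannot tell me whether vesicles cross intact or the lipids and cream loosen the barrier.

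Finally, I wonder whether what arrives can still kill cells. The ester probably attacks the primary amine in bleomycin's metal-binding region, so the conjugate may well be much less active. That would matter if she used it to test efficacy. Here it only has to report location, and the therapeutic cream would contain unmodified drug, so lost potency does not undermine the penetration result.

I'd explain the finding as the liposomal cream carrying labelled bleomycin through a barrier that the unencapsulated compound does not detectably cross in six hours. Next she should use unlabelled liposomal bleomycin, measuring intact drug by depth with LC-MS in normal and tumour-bearing skin, such as equine sarcoids. She should then test tumour cell killing against free drug and empty-liposome cream, before moving to local tolerance, systemic absorption and tumour response in animals.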